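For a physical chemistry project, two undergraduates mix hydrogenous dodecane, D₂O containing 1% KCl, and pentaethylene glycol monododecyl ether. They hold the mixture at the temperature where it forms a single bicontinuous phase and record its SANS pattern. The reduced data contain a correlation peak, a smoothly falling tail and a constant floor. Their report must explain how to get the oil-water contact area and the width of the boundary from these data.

Begin with two uniform media whose scattering length densities differ by Δρ. On scales much smaller than the domains, their boundary looks flat. A sharp, randomly oriented boundary then scatters as I = Kq⁻⁴, with K = 2πΔρ²(S/V), where S/V is the area per volume.

A real boundary is blurred. Convolving the step with a Gaussian of standard deviation t multiplies the amplitude by exp(−q²t²/2). Squaring and adding the incoherent background B gives I = Kq⁻⁴exp(−q²t²) + B.

This reasoning requires a single step. It becomes doubtful with bulky hydrogenous sugar headgroups, which probably add a third density level and can bias t downward and S/V upward. The students' surfactant is an ethoxylate with no sugar in it, so the standard expression applies.

To eliminate the contrast, use the invariant. For two phases, Q = ∫q²(I − B)dq = 2π²Δρ²φ(1−φ), where φ is the oil volume divided by the combined oil and water volumes. Dividing K by Q cancels both Δρ² and the intensity calibration, leaving S/V = πφ(1−φ)K/Q.

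The calculation then runs as follows.

1. Estimate B from the constant floor and subtract it, so that the remaining signal describes the structure.

2. Fit the peak separately with the Teubner–Strey model to find the repeat distance d and correlation length ξ.

3. Plot ln[q⁴(I − B)] against q² beyond the peak. The intercept is ln K and the slope is −t². A straight line is equivalent to a flat Porod plateau and confirms the fitting range.

4. Integrate to obtain Q, using the peak fit below the measured range and the damped tail above it. State whether a diffuseness correction was applied, because it changes the area somewhat.

5. Calculate S/V and propagate the uncertainties in B, K and φ.

The students can report S/V as the contact area per volume and t as the Gaussian width of the boundary.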